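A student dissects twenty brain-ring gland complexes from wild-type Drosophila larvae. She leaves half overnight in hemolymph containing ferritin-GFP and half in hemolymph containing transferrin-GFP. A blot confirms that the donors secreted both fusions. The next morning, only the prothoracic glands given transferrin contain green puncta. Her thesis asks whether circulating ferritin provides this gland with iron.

Such a pattern can arise when a gland ignores ferritin, when ferritin delivers iron with too little label to see, or when the tag prevents entry.

**Question 1. Why can her images not settle the matter?**

Label per iron atom equals tags per carrier divided by iron atoms per carrier. Fly transferrin gives about 1:1. A ferritin cage probably bears a few tags and holds up to 4,500 atoms, giving around 1:1,000. The same iron supply could therefore look a thousand times dimmer. Antibodies might boost a faint signal, but could not overcome blocked binding. Neither explanation has been proven.

**Question 2. What should she measure instead?**

She should measure recovery from iron starvation. The crucial choice is the recipient: gland-specific AGBE knockdown creates a functional iron shortage while sparing trafficking, whereas wild-type glands have nothing to recover from.

She should collect hemolymph from iron-supplemented and chelator-fed larvae, then culture the knockdown complexes with each in Schneider's medium. She can start at 24–48 hours, finishing before morphology changes around day four. Iron has arrived if red fluorescence under ultraviolet light and Alas transcript both fall relative to medium alone. Quantitative PCR catches partial responses, and co-cultured fat body serves as the positive control.

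**Question 3. How can she attribute recovery to ferritin?**

It must require iron-fed donors, persist with transferrin-1 knockdown donors, and not be matched by ferric ammonium citrate. Fat body from those knockdown donors should no longer rescue, which validates the depletion. Evi5-deficient glands, whose trafficking is impaired, should resist rescue in culture.

Finally, she should inject iron-starved second instars with loaded horse spleen ferritin, iron-free ferritin, heat-denatured loaded ferritin, free iron, or buffer. Intact loaded protein should reduce developmental delay most. Her conclusion remains indirect, because other carriers may exist, injections may act through other tissues, and nothing here demonstrates endocytosis by healthy glands.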